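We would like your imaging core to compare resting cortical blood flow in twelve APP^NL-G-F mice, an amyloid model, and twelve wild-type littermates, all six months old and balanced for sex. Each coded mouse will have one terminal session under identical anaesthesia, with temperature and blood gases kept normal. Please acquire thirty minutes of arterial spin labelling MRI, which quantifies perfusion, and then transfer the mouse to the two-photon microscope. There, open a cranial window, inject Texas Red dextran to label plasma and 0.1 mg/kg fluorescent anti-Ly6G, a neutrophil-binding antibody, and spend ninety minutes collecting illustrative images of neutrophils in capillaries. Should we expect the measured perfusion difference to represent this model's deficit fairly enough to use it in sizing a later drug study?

The anti-Ly6G antibody is the first thing that gives me pause. Neutrophils can plug cortical capillaries in amyloid mice, and an antibody that binds them could release those plugs, raise flow and shrink the very deficit being measured, although results on this differ between labs. Whether 0.1 mg/kg is enough to do that would matter if perfusion were recorded afterwards. Here, though, the MRI is finished before the injection, and the session is terminal, so no mouse carries antibody into a later scan. The same order of events rules out any influence from the cranial window or dextran. They could alter the two-photon images, but those are only illustrative.

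Anaesthesia is present during the scan, so I need to consider it separately. Anaesthetics change vascular tone and metabolism, and the two genotypes might not respond identically. However, both receive the same regimen, and normal temperature and blood gases remove the main avoidable distortions, particularly dilation from retained carbon dioxide. The result will describe anaesthetised six-month-old mice, which is a reasonable basis for a drug study using the same measurement.

Could spin labelling itself exaggerate the gap? The label decays as blood travels, so late arrival can resemble low flow. But transit in mice takes a few tenths of a second, while the label's relaxation time is around two seconds. Even an extra fifty milliseconds would cost only two or three percent of the signal, too little to manufacture a substantial deficit.

That leaves sampling error. With twelve per group, the standard error of the difference is the square root of two twelfths, or about 0.41 of the between-animal standard deviation. This is the ordinary imprecision of a pilot, which the data themselves will show, and it favours neither direction. Littermate controls, sex balance and coding cover the obvious sources of bias.

I am fairly confident that the measured difference will represent this model's deficit well enough for sizing the later study. Go ahead as planned.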